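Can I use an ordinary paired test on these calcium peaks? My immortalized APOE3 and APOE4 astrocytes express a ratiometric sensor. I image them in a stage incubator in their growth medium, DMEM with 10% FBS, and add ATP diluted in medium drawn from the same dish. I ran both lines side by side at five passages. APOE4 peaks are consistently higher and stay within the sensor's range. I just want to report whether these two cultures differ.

Yes. This comparison can mislead when cells are moved into serum-free saline or lipoprotein-depleted medium, where APOE3 peaks can catch up with APOE4 in a few minutes. Your cells stay in 10% FBS, and even the ATP arrives in their own medium, so no withdrawal occurs.

Subtract background, calculate each cell's peak ratio minus its resting ratio, and average to one value per line per passage. Run a paired t-test on the five pairs and give the mean difference with its confidence interval. Report it as a comparison of these lines in growth medium.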